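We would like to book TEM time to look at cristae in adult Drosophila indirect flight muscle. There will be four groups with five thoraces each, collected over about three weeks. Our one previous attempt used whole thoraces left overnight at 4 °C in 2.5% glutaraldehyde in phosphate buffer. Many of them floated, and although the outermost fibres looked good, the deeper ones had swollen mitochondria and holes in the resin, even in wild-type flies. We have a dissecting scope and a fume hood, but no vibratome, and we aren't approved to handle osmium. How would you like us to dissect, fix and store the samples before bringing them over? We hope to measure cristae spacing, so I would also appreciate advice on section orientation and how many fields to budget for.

Please bring opened thoraces, as trapped air and poor penetration through the cuticle probably spoiled your last batch. We can do the osmium here.

1. In the hood, prepare fresh 2.5% glutaraldehyde and 2% paraformaldehyde in 0.1 M phosphate buffer, pH 7.4.
2. Remove the head, abdomen, wings and legs, dip briefly in 70% ethanol, rinse in buffer, and bisect sagittally with a fresh razor without crushing.
3. Fix immediately, ensuring the halves sink, and rotate for two hours at room temperature, then overnight at 4 °C.
4. Store in 1% buffered glutaraldehyde at 4 °C, never frozen. Collect all groups on each date, with spares.

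Budget ten longitudinal fields per fly (200 total) at roughly 20,000 times magnification. Measure only sharply edge-on cristae, blinded, and average per fly. Send two wild-type pilots first.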